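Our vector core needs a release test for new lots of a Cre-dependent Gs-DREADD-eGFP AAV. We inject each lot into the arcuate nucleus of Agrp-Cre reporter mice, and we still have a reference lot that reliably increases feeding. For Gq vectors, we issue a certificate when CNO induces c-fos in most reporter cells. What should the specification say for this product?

Copying the Gq specification could fail every good lot, including your reference. Gq gives AgRP neurons a c-fos response without detectably increasing phosphorylated CREB (pCREB). Gs can do the opposite while driving days of feeding, so write the specification around pCREB.

1. Pilot the reference lot in freely fed mice early in the light phase, collecting brains two hours after saline or 1 mg/kg intraperitoneal CNO.
2. Include reporter-only mice given CNO, mice fasted for 20 hours as a pCREB control, and Gq mice given CNO as a c-fos control.
3. Immunostain eGFP, because a functional amount of receptor may not visibly fluoresce.
4. Record the percentage of reporter cells containing pCREB in each mouse.
5. From the treatment difference Δ and between-mouse standard deviation σ, allow about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05.
6. Release lots that raise pCREB above both negative controls by a prespecified amount.

Support for this marker split is narrow, and expression level may matter. Record c-fos during the pilot, but never reject a lot for its absence.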